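Dear student,

Leave one nucleotide out of a transcription reaction, and the polymerase should halt where it first needs it. Sometimes it slips through to the next stop. Its RNA can then be exactly as long as one begun further upstream, and a start site gets credit for work it never did.

Something similar happens after DNA damage in certain cells. Focal adhesion kinase fades from a blot while a smaller band grows, just as cleavage would predict. That band is actually a newly made protein identical to the kinase's tail. In both cases, a plausible size conceals a different origin.

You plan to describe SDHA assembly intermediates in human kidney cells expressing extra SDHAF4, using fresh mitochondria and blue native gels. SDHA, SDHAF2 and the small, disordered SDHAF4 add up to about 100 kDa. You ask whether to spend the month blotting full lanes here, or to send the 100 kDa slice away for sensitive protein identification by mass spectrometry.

Choosing that slice lets expected size decide identity once more. The trimer is your upstream RNA or cleavage fragment, and its double is SDHA–SDHAF2 overlapping an SDHAF4 oligomer. You could report a trimer while discarding the real one, which can run near 150 kDa, probably because SDHAF4 is disordered. Your double is a mixture of the correct ingredients, however, so even perfect protein identification would not expose it.

I would blot full lanes, with standards, since published positions conflict and yours need establishing. Run each purified protein alone at several concentrations, and see whether any native ladder collapses in SDS. Reconstitute both SDHA pairs and the trimer, verify them, and keep them at 4 °C until loading beside your extract. Check binding by co-immunoprecipitation. If the SDHAF4 complexes run near 150 kDa, describe the lower band as probably SDHA–SDHAF2, with any SDHAF4 travelling separately as oligomers.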